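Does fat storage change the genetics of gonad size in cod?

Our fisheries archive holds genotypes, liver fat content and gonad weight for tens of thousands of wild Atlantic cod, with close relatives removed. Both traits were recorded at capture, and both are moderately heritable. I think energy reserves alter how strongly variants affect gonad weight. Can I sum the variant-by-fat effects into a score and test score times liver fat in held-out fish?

That test can also fire when gonad development modifies the genetics of liver fat. Fat then contains a term g×gonad, where g is a genetic value. Your scan picks up g's variants, so your product contains roughly g²×gonad and predicts the outcome automatically. By this algebra, neither fresh fish nor robust standard errors will help. A polygenic score for fat lacks that term, so use it in the product.

1. Standardize both traits and split the fish 80:20.
2. In the larger set, fit gonad ~ G + fat + G×fat and fat ~ G for each variant G, with covariates.
3. In the smaller set, build standardized scores S_add and S_int from the first scan and S_fat from the second. Confirm that S_fat predicts fat, because the approach is unsuitable otherwise.
4. Fit gonad ~ S_add + fat + S_int + S_int×S_fat + covariates, and test the product.
5. Exchange the traits, redo both scans and the test, and correct for both directions.

A lone significant direction is suggestive if the other had adequate power, though it does not establish causation. The substitution costs power and is supported mainly by simulation, so simulate null and one-way interactions on your cod genotypes first.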